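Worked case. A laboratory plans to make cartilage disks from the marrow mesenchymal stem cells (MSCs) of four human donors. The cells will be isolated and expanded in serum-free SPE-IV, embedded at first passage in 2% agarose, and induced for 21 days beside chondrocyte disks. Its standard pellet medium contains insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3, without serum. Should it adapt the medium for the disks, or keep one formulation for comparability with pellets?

Solution. Holding the medium constant does not hold the cells' environment constant, because they pass from a dense mass to solitary confinement in a gel. A minimal formula is known to suffice only in the arrangement where it was established. Cells deprived of neighbours and footholds may need more from the liquid.

Here the pellet formula can fail to keep the MSCs alive to day 10. Lost contact and anchorage is a possible explanation, but is unproven. Chondrocytes happen to tolerate the same conditions, so their healthy disks would appear to vindicate the medium, and the donors would be wrongly blamed.

The laboratory should therefore adapt the medium by including 5% SPE-IV throughout induction, which preserves viability and still allows differentiation. Add it to high-glucose DMEM with 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Feed daily for three days, then every two to four days. Because the dose rests on little evidence, treat it as a starting point, and compare live/dead staining around day 10 in undigested MSC disks grown with and without the supplement.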